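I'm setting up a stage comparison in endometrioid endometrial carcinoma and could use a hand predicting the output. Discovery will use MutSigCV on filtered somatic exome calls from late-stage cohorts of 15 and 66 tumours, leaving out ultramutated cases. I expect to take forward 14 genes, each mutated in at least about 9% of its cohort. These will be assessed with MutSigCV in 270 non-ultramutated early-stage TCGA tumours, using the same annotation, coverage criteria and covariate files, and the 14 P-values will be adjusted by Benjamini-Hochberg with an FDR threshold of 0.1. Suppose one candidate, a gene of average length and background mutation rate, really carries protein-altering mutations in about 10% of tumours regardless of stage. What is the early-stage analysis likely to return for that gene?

Let's start with what MutSigCV relies on. It was built for tumour exomes in which passenger mutations accumulate at rates that can be estimated from the patient, the sequence context and similar genes. Our gene has average length and background, so it suits that model. The complication in endometrioid cancer is that removing ultramutated cases still leaves microsatellite-unstable tumours, which raise the background.

Could that leave us short of power, so that the gene falsely looks specific to late stages? At 10% of 270, we expect about 27 mutated tumours, give or take five. If we take roughly 1.5 kb of coding sequence and a cohort average of 5 to 10 protein-altering mutations per megabase, we expect only about two to four by chance. Background would have to be several times higher to obscure that excess. A slippage-prone coding repeat could do this for a particular gene, but we have stipulated an ordinary background rate.

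Then we have the correction. With 14 tests, even the strictest Benjamini-Hochberg step requires only P below 0.1/14, or about 0.007. MutSigCV allows for uncertainty in the background and will be more conservative than a simple Poisson calculation, but we have a wide margin, even if sampling gives us only 18 or 20 mutated tumours.

So we should expect the gene to come back significantly mutated in the early-stage cohort, with an adjusted value comfortably below 0.1. We would classify it as recurrently mutated at both stages, and not as specific to late-stage disease.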